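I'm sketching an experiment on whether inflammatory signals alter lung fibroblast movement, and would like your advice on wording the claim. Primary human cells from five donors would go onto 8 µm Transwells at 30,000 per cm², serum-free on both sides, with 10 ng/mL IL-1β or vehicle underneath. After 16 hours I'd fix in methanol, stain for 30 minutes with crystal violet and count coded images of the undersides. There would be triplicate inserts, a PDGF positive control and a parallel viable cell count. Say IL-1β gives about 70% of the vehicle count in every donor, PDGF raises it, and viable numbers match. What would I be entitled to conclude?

At 30,000 cells per cm², each fibroblast has about 3,300 µm² of membrane, comparable to its spread area, so some contact is likely. Crowding could matter if cells competed for pores or differed in density between conditions. However, a typical 8 µm membrane has roughly 100,000 pores per cm², or about three per cell, and only a fraction of the cells will cross. Seeding is identical, little division occurs in 16 serum-free hours, and viable numbers match, whereas a difference of roughly 30% would be needed to explain the result through cell number. The increase with PDGF also shows that neither pores nor underside space are exhausted at the vehicle count. Density is therefore an unlikely explanation.

The lifetime of the gradient matters more for wording. For a 17 kDa protein crossing a thin porous membrane into an upper volume a few millimetres deep, substantial mixing takes roughly hours, depending on the unstirred layers. Cells sitting over the pores encounter it within minutes, and 10 ng/mL, about 0.6 nM, is well above what fibroblasts need for a strong response. They will therefore be stimulated for most of the assay while the gradient fades. A lower count could reflect slower movement, altered adhesion or reduced ability to squeeze through pores, and would not demonstrate repulsion.

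With the upper surfaces wiped as usual before imaging, the result would support the straightforward claim: “IL-1β, added at 10 ng/mL to the lower chamber, reduced serum-free Transwell migration of primary human lung fibroblasts by approximately 30% over 16 hours in all five donors, without a detectable change in viable cell number.” The claim should name IL-1β rather than inflammatory signals generally, and it applies to basal migration. Claiming a directional effect would require comparing IL-1β above, below and on both sides, while claiming inhibition of PDGF-driven migration would require the two together.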